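When are three results worth little more than one? A yeast mutant may burst, show sensitivity to a drug that attacks its wall, and keep its wall alarm switched on. That looks like threefold proof of a flimsy wall, but failure to export glycerol can account for everything, probably by overpressurising the cell.

Or take protein traffic, timed by releasing a glowing cargo from an anchor. Prolonged starvation can delay it while other assays find transport normal, possibly by hindering release. Swapping cargoes while keeping the anchor preserves the doubt. In each case, a single fault could fool every test.

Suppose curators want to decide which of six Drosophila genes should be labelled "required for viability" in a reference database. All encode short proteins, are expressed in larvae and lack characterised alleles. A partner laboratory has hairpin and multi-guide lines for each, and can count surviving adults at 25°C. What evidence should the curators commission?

Ordering both RNAi and somatic CRISPR seems thorough, since their off-targets differ. Unlike the anchored cargoes, they share no trigger, so changing the machinery again would not be enough. Like the yeast tests, they share a consequence. Separate mishaps can probably yield equally sick flies, and the two methods can agree even when the gene is dispensable. False labels would then pass into other people's analyses.

The curators should commission two sequenced, independent germline nulls per gene, with trans-heterozygote survival at 25°C compared against Mendelian expectations. Only a null defect or convincing rescue should earn the label. Where nulls are healthy, each harmful reagent should be retested in null and wild-type flies, since compensation predicts resistant nulls and an artifact predicts continued harm. Until then, entries should read "reagents reduce viability; requirement unconfirmed".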